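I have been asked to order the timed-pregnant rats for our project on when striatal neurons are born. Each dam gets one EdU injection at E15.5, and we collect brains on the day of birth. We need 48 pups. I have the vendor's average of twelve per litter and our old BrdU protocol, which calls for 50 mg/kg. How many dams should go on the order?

I should settle the dose first. EdU is more toxic than BrdU, and even one injection above about 25 mg/kg can shrink litters by birth, so twelve pups per dam may be optimistic. I will inject 25 mg/kg instead of buying extra animals, since 10 to 25 mg/kg has little effect on litters and still labels neurons clearly. Then I can budget near the vendor's average, with a margin for variation. The threshold is uncertain, so I will count the first litters and move toward 10 mg/kg if they are small and brightly labeled.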